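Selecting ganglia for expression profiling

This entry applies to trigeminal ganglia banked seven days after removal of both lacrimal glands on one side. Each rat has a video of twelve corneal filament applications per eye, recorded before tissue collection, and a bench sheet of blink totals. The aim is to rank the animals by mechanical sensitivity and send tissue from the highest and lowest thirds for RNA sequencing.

1. Rank from coded videos instead of bench totals. At this stage, eyes can respond weakly during pressure yet blink frequently on release, so totals can put poor responders in the top third.
2. Locate tip contact and departure in every application, since hold times vary.
3. Log closures starting during contact, including those that displace the filament, separately from new closures just after departure. Try a half-second release window and check it on pilot footage, because that duration is unvalidated.
4. Rank by 100 × applications with a pressure blink / valid applications. An eye with three pressure responses and six release-only responses out of twelve ranks at 25%, although pooling would give 75%.
5. Keep the release-only and combined percentages with each sample. Support for this divergence is limited, and these figures show whether it affects your cohort.
6. Inspect matching unstimulated intervals, because dryness raises background blinking.
7. Do not label frequent release blinkers as a pain group. The cause of those blinks is unknown, and the label would carry into the gene lists.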